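Boronate chromatography is meant to catch protein molecules that carry attached sugar and let the rest pass. With an acidic protein, however, the customary salty loading buffer can make sugar-free molecules stick too, possibly by screening the charges that would repel them. The sugar-bearing fraction is then overestimated.

Neuroscientists use HEPES simply to hold pH steady. Yet when gluconate replaces chloride around neurons, recycled vesicles stop acidifying early in ordinary HEPES concentrations, and finish, slowly, in dilute HEPES. Trapped buffer probably soaks up a limited supply of protons, while the missing chloride gets all the blame.

The mechanisms differ, but in both cases an abundant supporting ingredient helps to decide the result.

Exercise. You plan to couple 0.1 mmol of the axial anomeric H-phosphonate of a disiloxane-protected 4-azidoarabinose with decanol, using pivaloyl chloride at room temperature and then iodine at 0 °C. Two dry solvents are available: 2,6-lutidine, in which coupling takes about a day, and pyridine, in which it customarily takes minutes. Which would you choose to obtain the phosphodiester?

Solution. The choice concerns the component that will outnumber all the others, and at such an excess a minor reaction can become a main route. The solvent corresponds to the salt and the HEPES, and the vulnerable process is the survival of the sugar's bond to its activated phosphorus group. Pyridine can attack the anomeric carbon and expel that group, giving an N-glycosyl pyridinium salt as a major by-product. Choosing for speed therefore risks wasting sugar.

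Salt and buffer can be diluted, but here the remedy is replacement. Choose lutidine, whose two methyl groups obstruct attack at carbon. Use 1–2.4 mL, with 0.4–0.5 mmol of decanol and 0.45 mmol of pivaloyl chloride. Follow by ³¹P NMR for about 22 hours, stopping at completion. Keep pyridine out of the oxidation too, by adding 0.15 mmol of iodine in 1 mL of 50:1 lutidine/water, and expect roughly 40% of the diester.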